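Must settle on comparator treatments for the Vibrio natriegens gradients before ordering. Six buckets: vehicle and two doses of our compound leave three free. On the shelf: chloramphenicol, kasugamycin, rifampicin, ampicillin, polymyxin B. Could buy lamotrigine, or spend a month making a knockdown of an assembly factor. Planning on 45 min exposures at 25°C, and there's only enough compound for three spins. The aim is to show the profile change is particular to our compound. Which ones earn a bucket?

I'd give the buckets to these three:

1. Chloramphenicol is essential, because inhibiting translation causes assembly defects indirectly, and that is the main alternative to exclude.
2. Rifampicin shows what shutting down transcription looks like.
3. Ampicillin tests whether wall damage reproduces your profile. In cold E. coli, about one doubling in vancomycin can give a particle near 40S, where 50S precursors also run, possibly through lysis. That may not hold for ampicillin in Vibrio, but 45 minutes is probably a doubling or more, so check.

Kasugamycin is the reserve, testing whether blocking initiation, with the resulting polysome runoff, reproduces your profile, though salty media can weaken it. Skip lamotrigine, since its effect in cold E. coli may not transfer to Vibrio. The knockdown is worth a month only if you later need a reference assembly defect.

First, run twofold dilutions in your actual medium at 25°C, and choose doses matching the growth inhibition from your higher compound dose over 45 minutes, ideally 50 to 70%. Substitute sublytic polymyxin B if ampicillin won't inhibit. If turbidity falls with any treatment, shorten all exposures.

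Use the same six conditions in all three spins, with independent cultures, to get true triplicates. Treat at an OD600 near 0.1 so the vehicle stays exponential, chill rapidly without adding chloramphenicol, and load equal A260 units.

A change absent from all three comparators argues well against a generic response. Save the fractions, because if chloramphenicol or ampicillin looks similar, rRNA processing or protein composition may still distinguish the particles.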